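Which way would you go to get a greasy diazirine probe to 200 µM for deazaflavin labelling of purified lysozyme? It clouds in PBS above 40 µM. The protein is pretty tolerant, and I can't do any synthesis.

I'd use DMSO as a cosolvent, but as little as possible. Lysozyme generally tolerates 20%, but illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result. About 2% is fine, and the limit above that is uncertain.

1. Make a 20 mM probe stock in DMSO and protect it from light.
2. Test 200 µM probe at 2, 5, 10, 15 and 20% final DMSO. Put the extra DMSO into the buffer first, then add the stock while vortexing at room temperature.
3. After 30 minutes, spin at 16,000 g for ten minutes and compare the supernatant by UV or HPLC with a fully dissolved standard. Looking clear doesn't prove it's all dissolved.
4. Take the lowest DMSO level that gives full recovery, add lysozyme and catalyst, and check again. Avoid ice, which may bring the cloudiness back, and match DMSO across your controls.

If it's borderline, replace PBS with 10 to 20 mM phosphate to reduce salting out. If 20% DMSO still fails, or the level you need cuts labelling, try 2 to 10 mM hydroxypropyl-beta-cyclodextrin instead, using the minimum because it can sequester the probe and trap the carbene. I'd leave detergents until last, since micelles can separate probe from protein.

Run 30 µM reactions alongside at 2% DMSO and your chosen level, comparing labelling and loss of deazaflavin absorbance. If the 2% reaction labels well enough, you may not need 200 µM, and several rounds of fresh probe and irradiation can build up the yield.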